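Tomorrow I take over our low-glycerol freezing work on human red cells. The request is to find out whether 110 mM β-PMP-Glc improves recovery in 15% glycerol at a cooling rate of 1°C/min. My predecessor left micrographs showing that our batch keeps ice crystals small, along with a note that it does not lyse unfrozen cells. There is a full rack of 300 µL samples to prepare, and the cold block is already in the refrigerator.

I must give each sample 10 minutes at room temperature with the additive before cooling begins. Using that cold block, or freezing immediately, could turn a gain of roughly 10–20 percentage points over glycerol into an equally large deficit. Neither the micrographs nor the healthy unfrozen cells would warn me.

Filling the whole rack at once would leave the first tubes waiting too long, and protection slips by 30 minutes. I will schedule small, staggered batches. Since the window has little independent support, I will include 0, 5, 10 and 30 minutes, both chilled and warm, with glycerol partners throughout. I will also bracket the concentration, remembering that a half dose can do harm. Partial exposure is no promise of partial benefit.

Each batch gets nucleation at −5°C, a five-minute hold, and the full ramp to −50°C before going to −80°C. I will thaw at 37°C and compare percent integrity, using 100 × [1 − (1 − hematocrit fraction) × supernatant hemoglobin / total hemoglobin]. Whichever condition wins must also pass a methemoglobin check.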